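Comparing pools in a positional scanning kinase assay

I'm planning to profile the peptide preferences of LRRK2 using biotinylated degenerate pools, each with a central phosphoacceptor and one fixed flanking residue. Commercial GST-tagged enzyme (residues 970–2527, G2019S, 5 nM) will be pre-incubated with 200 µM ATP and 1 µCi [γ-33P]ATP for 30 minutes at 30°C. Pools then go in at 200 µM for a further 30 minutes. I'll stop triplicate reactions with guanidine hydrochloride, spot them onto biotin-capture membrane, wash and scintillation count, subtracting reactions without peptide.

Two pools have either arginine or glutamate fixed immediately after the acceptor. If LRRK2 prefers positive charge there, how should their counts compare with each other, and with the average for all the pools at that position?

The pools are equally concentrated and captured through biotin, so background-subtracted counts should track phosphorylation regardless of charge. A contaminating kinase could contribute, but at 1% of the preparation it would be only about 50 pM, and would need roughly a hundred times LRRK2's activity on these peptides to match its signal. Nothing here suggests that, and G2019S is an activated form.

If LRRK2 prefers positive charge at +1, the arginine pool should therefore count above the position average and the glutamate pool below it. Dividing by that average should give more than one for arginine and less than one for glutamate, so expect Arg > average > Glu.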